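A sealed vial of sediment slurry, heavily dosed with mercuric chloride, can go on respiring. Why the poison sometimes fails is unknown. Leftover labelled sugar keeps becoming labelled carbon dioxide on the shelf, so the reading overstates what had been respired at sampling.

Medicago roots work faster. Their enzymes chop an applied chitin fragment into weaker signals within minutes, making the roots seem less sensitive than they are. An enzyme inhibitor, present throughout exposure, slows the loss. In both cases, I see chemistry continuing through an interval that the experimenter treats as idle.

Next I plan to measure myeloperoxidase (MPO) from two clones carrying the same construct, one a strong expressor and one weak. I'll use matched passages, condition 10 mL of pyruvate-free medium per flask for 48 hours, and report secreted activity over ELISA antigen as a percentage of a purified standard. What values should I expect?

My supposedly idle interval is those 48 hours. Active MPO corresponds to the sugar or the intact chitin, although its attacker is different: cells and lit medium generate hydrogen peroxide, which inactivates it for good. The ELISA includes the dead enzyme. So I expect both clones to fall below the standard, with the weak one probably lower, and I could wrongly decide that it makes inferior MPO.

As with the roots, protection belongs in the incubation itself. I'll use complete medium with catalase, keep it dark and change it daily, titrating from 0.5 µM until both clones level off. Flasks without catalase will show the size of the loss. Each harvest gets another 50 nM. Since catalase would compete for the assay's peroxide, I'll bind the MPO to antibody-coated wells and wash before developing.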